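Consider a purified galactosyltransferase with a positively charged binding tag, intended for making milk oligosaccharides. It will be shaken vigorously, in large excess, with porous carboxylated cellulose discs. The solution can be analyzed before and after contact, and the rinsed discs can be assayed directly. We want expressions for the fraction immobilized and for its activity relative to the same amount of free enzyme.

The natural first move is to take the fraction of activity gone from solution as the fraction immobilized. To see what this assumes, write total activity as protein mass times specific activity, A = Pa. Let 0 denote the starting solution and 1 the supernatant plus rinses.

Provided nothing precipitates, the bound fraction is Y = 1 − P₁/P₀. With r = a₁/a₀, the fraction of activity gone is

1 − A₁/A₀ = 1 − r(1 − Y) = Y + (1 − r)(1 − Y).

The extra term matters most when most protein stays dissolved. For this kind of enzyme and loading, specific activity falls by up to about 30%, and the extra term is about as large as Y. Yield thus doubles, and effectiveness, which has the bound amount in its denominator, halves. Shaking enzyme without discs cannot establish that r equals one with discs present.

Therefore measure P as well as A at both stages, and calculate effectiveness as disc activity/[(P₀ − P₁)a₀]. When r is one, either yield serves. When it is lower, present both, describe the activity yield as apparent, and specify the protein basis of effectiveness.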